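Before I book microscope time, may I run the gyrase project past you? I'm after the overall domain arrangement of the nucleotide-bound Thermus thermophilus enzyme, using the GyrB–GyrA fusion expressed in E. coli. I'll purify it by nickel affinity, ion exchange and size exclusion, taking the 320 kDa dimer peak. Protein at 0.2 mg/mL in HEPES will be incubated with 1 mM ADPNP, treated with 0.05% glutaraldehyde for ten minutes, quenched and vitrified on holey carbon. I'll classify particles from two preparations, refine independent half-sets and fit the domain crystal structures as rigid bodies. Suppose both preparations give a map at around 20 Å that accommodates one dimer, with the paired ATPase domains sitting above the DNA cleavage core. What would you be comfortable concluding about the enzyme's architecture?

The first consideration is whether fixation could create the particle. At 0.2 mg/mL, a 320 kDa dimer is about 0.6 µM, placing neighbours roughly 140 nm apart, many times their own size. Ten minutes in approximately 5 mM glutaraldehyde therefore strongly favours links within a dimer. Joined dimers would also be conspicuously large during classification and could not readily explain a map that accommodates just one.

Glutaraldehyde could more plausibly favour one pose of a flexible enzyme. To overturn the overall arrangement, however, it would have to displace whole domains by several nanometres in a consistent way. Mild fixation generally captures contacts already being sampled, and ADPNP, added beforehand, itself promotes ATPase-domain pairing. A bias in tilt or gate opening is credible, whereas an invented architecture is unlikely.

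The fusion could also restrict movement, but it joins the GyrB C terminus to the GyrA N terminus, mirroring the natural organisation of eukaryotic topoisomerase II. It is unlikely to dictate a false domain order.

The supported conclusion is that the ADPNP-bound fusion is a dimer, equivalent to the native A₂B₂ enzyme, with its paired ATPase domains above the DNA cleavage core, consistent with a closed entry gate. A 20 Å map is adequate for placing modules this large. It does not establish side-chain contacts, exact linker paths, nucleotide occupancy or how much time the enzyme spends in that pose, and the mobile GyrA C-terminal domains should be placed only where density supports them. For the stated aim, the microscope time is worth booking.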